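An aphid's needle-like mouthparts can end inside a single leaf cell, marking exactly where it feeds. Freezing should preserve that marker, but a direct stream of liquid nitrogen tends to dislodge the insect and withdraw the needle.

In a medicated patch, silicone adhesive that was cured before being laid on the acrylic drug layer can be left behind at removal. Cured silicone probably lets go of acrylic much as it lets go of skin. Both connections seem secure until the decisive operation tests them.

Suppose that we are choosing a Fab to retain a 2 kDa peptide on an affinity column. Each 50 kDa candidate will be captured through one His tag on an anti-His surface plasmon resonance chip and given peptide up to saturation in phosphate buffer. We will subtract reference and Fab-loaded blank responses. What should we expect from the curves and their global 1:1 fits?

| Role | Leaf | Patch | Chip |
|---|---|---|---|
| Attached object | Aphid | Silicone | Fab |
| Connection | Grip on leaf | Laminated bond | One tag |
| Challenge | Pouring | Peeling | Antigen injection |

The comparison suggests loss, but cannot identify its trigger. On these chips, binding itself appears to release Fab, so antigen-free blanks leave a deficit. Shedding just 1% offsets a quarter of the saturated peptide signal. Expect that some candidates' curves will crest, decline and finish below zero, especially at high concentrations. Global fitting should overstate their kd, and you might discard a Fab that retains peptide well.

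The aphid and patch need changes in handling, whereas here you can begin by changing the fit.

- Confirm that binding to the reference does not explain the decline.
- For affected Fabs, fit association separately, excluding everything after the crest, and derive ka from the concentration dependence of the observed rate.
- Fit dissociation to R = A × exp(−kd × t) + offset, permitting negative offsets.
- If dropping the highest concentration shifts the estimates, remeasure with biotin capture before choosing.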